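How far can a recipe be trusted beyond the subject it was made for? Artificial vesicles with a little of one signalling lipid are readily linked by the yeast complex HOPS. Its relative CORVET seems inactive on them, because it requires far more of that lipid.

Likewise, a heavily diluted trigger vector turns on fluorescence in mouse hippocampal neurons but can leave infected Purkinje cells unlabelled, probably because their activation threshold differs. Both recipes disguise a difference in requirement as an inability.

**Exercise.**

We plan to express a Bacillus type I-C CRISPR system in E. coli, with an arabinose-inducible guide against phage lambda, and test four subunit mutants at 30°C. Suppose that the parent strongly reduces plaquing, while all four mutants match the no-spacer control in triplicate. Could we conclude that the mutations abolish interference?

**Solution.** Only a strong responder has shown that it can register in this test, and weaker ones may sit below its threshold. The parent stands where HOPS and the hippocampus do. The mutants may be the overlooked partners, in which case "abolished" would overstate their defect.

We could conclude only that phage protection is undetectable. In type I-E, plaques can miss residual interference that transformation detects, probably because infection cycles mask it. That argues for changing assay, not raising the dose. For type I-C, it remains a suspicion.

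To check, electroporate three independent, pre-induced batches with 10 ng each of empty, target and escape plasmids, using this system's own PAM. Include parent and no-spacer strains, and run a known weakened control in both assays. If transformation is more sensitive here, that control should show it. Count any reproducible, target-specific reduction in a mutant as surviving interference.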